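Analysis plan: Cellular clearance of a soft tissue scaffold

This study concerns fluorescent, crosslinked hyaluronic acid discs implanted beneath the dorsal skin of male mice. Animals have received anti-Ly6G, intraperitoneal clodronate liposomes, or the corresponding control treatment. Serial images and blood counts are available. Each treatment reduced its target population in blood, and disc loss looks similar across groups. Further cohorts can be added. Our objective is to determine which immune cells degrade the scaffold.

Attribution will rest chiefly on loss of function and on ablation with recovery. Similar curves after depletion cannot show that a lineage is dispensable, because a small, continually replenished population may produce enough oxidant to degrade the discs.

**Outcomes.** Each disc's signal will be expressed relative to its day 1 value. We will report time to 50% signal and the length of any initial plateau. Discs that never reach 50% will be censored at their last image.

**Local depletion.** Additional cohorts will provide explants on day 1 and near the control half-life. We will count macrophages and neutrophils, including intracellular Ly6G staining, and calculate each residual fraction as treated count divided by control count. Even a small remainder will be considered potentially sufficient.

**First primary test.** We will compare gp91phox-deficient males with wild-type males of the same background. Prolonged persistence will indicate dependence on the phagocyte oxidative burst, even though depletion had little effect.

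**Second primary test.** Discs will be implanted after irradiation and stem cell transplantation, then sampled during any plateau and at the onset of loss. We will assess whether that onset coincides with neutrophil arrival.

**Specificity control.** Oxidized alginate will be followed in irradiated and healthy hosts. Its hydrolytic breakdown should be equal in both. A difference would suggest that irradiation has changed the implant site more generally.

**Reporting rules.** If the oxidase defect blocks degradation and breakdown resumes with returning neutrophils, we will report support for a key role of functional neutrophils. Until then, their role will be described as unresolved, with no claim of compensation by other cells.

**Limitations.** This approach has little validation across materials and sites. Both primary tests affect cells besides neutrophils, so a macrophage contribution will remain possible. Establishing specificity would require neutrophil-restricted deletion or rescue with normal neutrophils.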